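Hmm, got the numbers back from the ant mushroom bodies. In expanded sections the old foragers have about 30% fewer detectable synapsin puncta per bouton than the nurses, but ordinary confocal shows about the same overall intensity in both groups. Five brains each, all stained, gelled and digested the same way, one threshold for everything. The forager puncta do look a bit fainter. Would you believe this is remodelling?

Not yet. Fainter puncta and a single threshold can easily produce a 30% drop in counts, so my first suspicion is that you are missing forager puncta. Identical processing doesn't guarantee identical retention, because older tissue may fix, anchor or digest differently. Greater expansion would also dim the puncta, while less would merge them. Real redistribution of synapsin remains plausible, and unchanged overall intensity fits either explanation.

Start with the existing images. Plot punctum intensities for each brain and sweep the threshold. If the forager distribution is cut off at the threshold and the gap closes as you lower it, detection is the likely cause. Then dim the nurse images to match the foragers, with comparable noise, and see whether you reproduce the deficit. Also compare expansion factors, imaging depths and bouton volumes, treating brains as your replicates, five per group.

Next time, put a nurse and a forager section in each gel and image the same regions before and after expansion. Greater signal loss in foragers points to processing. If you only stained before gelling, also try repeating the primary and secondary in both groups after digestion, before expanding. Proteinase K can leave material for them to bind, so faint puncta may become countable. Check the gain in ants against once-stained and no-primary gels. If the gap closes, suspect detection. If signal loss remains unequal, try heat and SDS denaturation with staining afterwards.

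I would believe it if the gap survived those checks across most brains. Even then, synapsin marks vesicle pools, so claiming fewer synapses needs an active zone marker or electron microscopy, and separating foraging from ageing needs age-matched workers.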